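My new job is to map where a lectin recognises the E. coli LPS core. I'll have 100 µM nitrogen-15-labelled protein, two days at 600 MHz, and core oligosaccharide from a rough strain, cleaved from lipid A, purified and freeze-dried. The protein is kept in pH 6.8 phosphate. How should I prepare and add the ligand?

This is a shortened form of a natural ligand, so I should ask whether what I add will actually be available. Shortening can remove the part that disperses a greasy molecule, leaving a good binder with little to bind. That is why lipid A sites are best mapped with smooth LPS, whose O-antigen improves dispersal, while rough LPS can give false negatives.

But that trouble needs acyl chains, and mine leave with the lipid A. What remains is a water-soluble sugar, so its rough origin is irrelevant and an O-antigen would solve nothing.

I'll run an ordinary titration. I'll dissolve the oligosaccharide as a concentrated stock in the protein's buffer, match the pH, record a reference spectrum, and add increasing molar equivalents. Then I'll plot the shifts on the structure.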